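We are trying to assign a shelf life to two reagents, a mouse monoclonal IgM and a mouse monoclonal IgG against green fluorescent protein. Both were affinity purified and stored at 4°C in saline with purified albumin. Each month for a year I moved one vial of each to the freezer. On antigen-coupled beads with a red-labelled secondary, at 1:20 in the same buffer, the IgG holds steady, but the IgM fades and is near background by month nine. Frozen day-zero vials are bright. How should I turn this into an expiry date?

The usual approach is to read falling fluorescence as falling antibody activity, and its flaw is that something else in a sample can obstruct the secondary. That happens in unheated serum, where active complement can depress signals severalfold and push weak IgM below the cutoff. Serum is then heated at 56°C for 30 minutes and read against similarly heated negatives. Not every lab sees a benefit, so anyone working with serum should check with paired portions.

Your vials hold purified antibody, saline and albumin, and your diluent is the same. There is no source of complement, so the ordinary reading applies. Heating would only add a stress that could damage the IgM you are assessing. I would proceed as follows.

1. Decide on an acceptance limit before analysing further, such as retaining 80% of the starting binding activity.
2. Thaw the monthly vials and the day-zero reference together, so that each has had one freeze and thaw.
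3. Run twofold dilutions of every vial in duplicate, with the reference on each plate. Include buffer blanks, unrelated antibodies of the same isotypes and antigen-free beads.
4. Subtract background and use the part of each curve where signal falls steadily with dilution. A saturated reading at 1:20 could conceal some loss, even for the IgG.
5. Find the dilution at which each vial gives the same mid-range signal. Divide its dilution factor by that of the reference to get relative activity, provided the curves are roughly parallel.
6. Plot relative activity against months at 4°C, and set the expiry before the lower confidence bound crosses your limit.
7. Confirm the date with another lot.

Treat the IgM decline as a real loss of usable reagent. If the IgG stays within the limit throughout, you can support twelve months for it.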